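A histologist would take it for granted that a warm bath improves staining, since the reagents diffuse faster. But I read that thawed, unfixed human brain breaks itself down in warm Golgi-Cox solution, probably ahead of the incoming metal salts. Many neurons never show up unless the jar is kept cold.

My other reading says that even cold can fail. Respiratory syncytial virus kept in the fridge for antibody tests can lose the original fold of its F protein within days, while the protein itself remains detectable. Both specimens keep changing during time that their owners regard as harmless.

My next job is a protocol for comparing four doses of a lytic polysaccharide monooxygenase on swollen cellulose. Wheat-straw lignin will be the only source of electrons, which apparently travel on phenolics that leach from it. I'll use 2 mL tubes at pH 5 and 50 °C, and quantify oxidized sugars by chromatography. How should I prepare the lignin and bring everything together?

Anything that leaches tempts me to give it a head start, and that would create just such an unwatched interval. Lignin and cellulose would be my tissue or virus, and the presoak my bath or fridge.

The reading can't tell me what that would do to yield. The particular fact is that a day together at 50 °C can lower it, even with all the liquid kept, so I might conclude that I need more enzyme than I do. The cause is unresolved, and I can't borrow the histologist's ice, because cold holds haven't been tested.

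I'll specify simultaneous assembly: dry lignin to 10 mg/mL, cellulose to 2%, buffer and enzyme, followed by 24 hours of shaking. There will be no soaking and rinsing, which can leave the solid barely active. As other labs get mixed results, I'll also run triplicates presoaked for a day at one dose, with the same time in enzyme. Unless their blank-corrected yield roughly matches or beats the fresh tubes', the protocol will forbid mixing ahead.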